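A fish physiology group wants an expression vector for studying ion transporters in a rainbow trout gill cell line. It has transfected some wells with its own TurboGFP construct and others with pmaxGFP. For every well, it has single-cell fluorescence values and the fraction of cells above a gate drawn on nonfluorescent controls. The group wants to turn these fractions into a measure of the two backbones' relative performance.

Let d be the fraction of cells receiving plasmid. A recipient has expression level x, signal b per unit of expression, and autofluorescence a. With gate t and negligible false positives, the positive fraction is

P = d × Pr(a + bx > t).

Reducing b therefore reduces P at constant delivery whenever some expressers lie near the gate. Related proteins need not share b. Exchanging pmaxGFP's reporter for nonaggregating TurboGFP lowers signal and percent positive, so the existing fractions may exaggerate the kit backbone's merit.

Because b sits inside the probability, dividing P by brightness cannot remove it. It must be held constant by cloning the identical reporter, in the same start context and position, into both backbones.

Call the group's vector A, the kit backbone with TurboGFP B, and the original C. Their scores obey

A/C = (A/B) × (B/C).

The first factor is the desired vector effect, and the second is the reporter effect. Obtain both, for fraction and intensity, from equimolar, same-day transfections repeated on separate days. The sparse evidence from other cells cannot supply B/C for trout.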